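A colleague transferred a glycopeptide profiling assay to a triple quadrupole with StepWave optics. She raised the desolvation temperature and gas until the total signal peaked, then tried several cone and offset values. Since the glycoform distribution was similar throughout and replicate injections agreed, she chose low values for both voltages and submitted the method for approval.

Approval should wait. Her stronger drying may be converting sialylated glycoforms into smaller ones, reproducibly and independently of either voltage. She should inject a pure sialylated glycopeptide and divide the area of its product lacking one sialic acid by the combined product and parent areas. A factorial design covering desolvation temperature, gas flow and the less influential capillary voltage will locate settings that minimize this fraction while preserving sensitivity. No general size is known for the bias, so she should measure the fraction at her submitted settings too.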